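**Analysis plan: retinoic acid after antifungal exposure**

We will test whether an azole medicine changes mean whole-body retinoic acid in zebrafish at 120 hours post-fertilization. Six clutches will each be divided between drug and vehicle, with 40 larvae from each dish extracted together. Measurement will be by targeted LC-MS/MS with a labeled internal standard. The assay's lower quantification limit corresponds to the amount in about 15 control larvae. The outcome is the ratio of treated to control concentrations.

A single larva of this age can provide as many filtered features as ten in sensitive untargeted profiling. In that setting, pooling may blend distinct phenotypes without improving coverage, and individually scored animals are the better default.

Our assay, however, needs about 15 larvae to quantify its only analyte. Single animals would fall far below that limit, so the extra tissue is necessary. We will use pools of 40 as proposed.

Larvae will be taken at random from each dish's survivors, and abnormalities and deaths will be recorded. Each pool will count as one replicate. We will quantify against the internal standard calibration, express results per larva and apply a paired t-test to log values across the six clutches. We will report the geometric mean ratio with its 95% confidence interval, making no claims about individuals.

Experience with tissue requirements is mixed across laboratories, so the analyst will first confirm that a spare pool from each condition exceeds the quantification limit with acceptable spike recovery.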